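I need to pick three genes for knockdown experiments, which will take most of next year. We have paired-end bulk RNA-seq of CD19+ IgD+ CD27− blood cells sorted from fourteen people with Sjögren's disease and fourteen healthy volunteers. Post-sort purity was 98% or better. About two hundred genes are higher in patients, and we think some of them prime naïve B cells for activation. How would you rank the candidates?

Before ranking anything, establish whether those genes rose within naïve cells. Your gate can also collect memory cells, and if patients contributed more of them, memory genes will appear upregulated. The 98% figure only shows that the cells fall back inside the gate that selected them.

Your sorts may well be fine. Fluorescence-sorted naïve fractions from healthy adults can be around 95% unmutated, whereas the equivalent CITE-seq gate can be nearly a third memory. That gap is unexplained and the evidence is sparse and mixed, so measure your own samples.

1. Reconstruct heavy-chain receptors from each donor's reads with a tool such as TRUST4. If V-region coverage is poor, sequence receptors from leftover RNA.
2. Align them to germline genes, recording isotype and mutations per sequence. This is the decisive step, and isotype alone would miss unswitched memory.
3. Examine the distributions. Naïve receptors should be IgM/IgD and essentially unmutated. One or two changes do not establish memory identity, particularly in autoimmunity, whereas memory receptors often carry ten or so.
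4. For each donor, divide the number of switched or clearly mutated sequences by all evaluable sequences. Count distinct rearrangements, since a few plasmablasts can dominate immunoglobulin reads. Compare this rough index between groups.
5. If it is low and similar, rank genes by effect size and consistency across donors.
6. If it differs, fit expression against disease and batch, both with and without the index. Favour genes whose disease effect survives. Where index and diagnosis are too closely linked to separate, confirm candidates in single cells with unmutated receptors before committing your year.

Consider CD20, CD21 and CD24 gates for the knockdown sorts only if you find contamination. They lose many cells, have been tested only computationally and outside autoimmune disease, and do not remove the association with disease, so you would still need the receptor check.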